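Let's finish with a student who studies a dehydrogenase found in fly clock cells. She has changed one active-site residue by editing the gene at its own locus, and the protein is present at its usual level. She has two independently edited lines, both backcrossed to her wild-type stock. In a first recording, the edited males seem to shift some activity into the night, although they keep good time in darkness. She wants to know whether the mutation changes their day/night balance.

Before choosing her controls, recall when this kind of behavior can mislead us. If you overexpress something with tim-Gal4, the cells have an extra protein to make, and even an unrelated one can tilt day/night activity with period and rhythm strength unchanged. Parental controls miss that, so you would have to compare against something like driven lacZ and luciferase.

Now look at how her flies were made. She edited the native gene, and it produces the normal amount of protein. There is no driver and no added load for a luciferase cross to imitate. The ordinary comparison of mutant with matched wild type is the right one, and she should go ahead with it.

First, she raises both edited lines and the wild-type stock on the same food at the same temperature, and collects males of the same age.

Second, she loads about 32 of each into monitors, mixing genotypes across positions. She records them together for five days of light-dark, followed by four or more of constant darkness, and discards records from flies that die.

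Third, she takes each fly's mean activity by day, D, and by night, N, and works out (D − N)/(D + N). A fly that moves only by day scores one, and a fly that moves only by night scores minus one. She handles the dark days separately, using subjective day and night.

Fourth, she compares the three genotypes by ANOVA and follows with Tukey's test. She also examines D and N individually to learn which half of the cycle changed, and reports period and rhythm strength.

Finally, she asks whether the two lines agree, since agreement makes a stray mutation an unlikely explanation. If both differ from wild type in the same direction, she can conclude that the active-site change alters how these flies divide their activity between day and night.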